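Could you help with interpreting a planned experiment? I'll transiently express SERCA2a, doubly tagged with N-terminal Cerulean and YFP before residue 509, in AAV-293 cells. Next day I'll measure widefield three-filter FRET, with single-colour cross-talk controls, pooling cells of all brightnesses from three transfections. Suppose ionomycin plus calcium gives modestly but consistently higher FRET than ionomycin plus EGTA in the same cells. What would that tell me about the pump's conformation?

I start with where the tags sit: Cerulean reports on the actuator domain and YFP on the nucleotide-binding domain, so their transfer tracks the arrangement of the cytoplasmic headpiece.

Could transfer between neighbouring pumps fool me? Overexpression and dimerisation probably add some, especially in bright cells. But I am comparing the same cells, with essentially the same amount of pump, so that contribution is mostly a shared offset. To explain the increase, calcium would have to change pump packing appreciably, which is less likely than movement of domains already known to respond to calcium. A similar increase in dim and bright cells would reinforce that.

I also wonder whether the two treatments leave the cytosol at different pH, since YFP is acid-sensitive. However, calcium loading tends to acidify cells, which would weaken the acceptor and work against the observed increase. The directly excited YFP channel already provides a check.

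I would conclude that calcium shifts the pump population towards a more compact headpiece, with the actuator and nucleotide-binding domains closer on average. Because the signal averages over cycling pumps and also depends on tag orientation, it does not give an exact distance or identify a single catalytic intermediate.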